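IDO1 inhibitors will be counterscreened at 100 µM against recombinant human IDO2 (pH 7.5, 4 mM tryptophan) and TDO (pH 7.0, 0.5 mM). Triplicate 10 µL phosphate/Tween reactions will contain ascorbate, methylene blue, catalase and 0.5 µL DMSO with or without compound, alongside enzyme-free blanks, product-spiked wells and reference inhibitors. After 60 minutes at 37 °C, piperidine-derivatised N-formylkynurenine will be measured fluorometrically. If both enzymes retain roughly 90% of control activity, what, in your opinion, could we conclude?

Your 4 mM tryptophan looks high enough to hide competitive inhibition, but human IDO2 has a Km of several millimolar, so competition would raise the IC50 only about twofold. With a TDO Km of roughly 0.2 mM, the shift there is about three- to fourfold. A competitive inhibitor with a Ki of 10 µM would leave only around 15 to 30% activity, far from 90%.

An exhausted reaction could also conceal inhibition. The wells contain 40 and 5 nmol of tryptophan, and roughly 2 nmol of oxygen, which is replenished across a millimetre or so of liquid within minutes. Sluggish IDO2 is unlikely to run short. TDO could if heavily overdosed, but that would show as near-complete conversion against your product spikes and weakened reference inhibition.

DMSO at 5% is about 0.7 M and may alter either enzyme's activity. However, the controls contain the same amount, so even a 30% loss would cancel in the ratio. It would have to erase the signal window or greatly weaken inhibitor binding, which your blanks and references should reveal.

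With those controls behaving, you could conclude that the compounds show little or no inhibition of IDO2 or TDO, with IC50 values above a nominal 100 µM under these conditions. I would not interpret the remaining 10% or extrapolate a potency from it. This supports biochemical selectivity for IDO1, with a lower bound of 100 µM divided by each compound's IDO1 IC50, so more than 100-fold for a 1 µM inhibitor.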